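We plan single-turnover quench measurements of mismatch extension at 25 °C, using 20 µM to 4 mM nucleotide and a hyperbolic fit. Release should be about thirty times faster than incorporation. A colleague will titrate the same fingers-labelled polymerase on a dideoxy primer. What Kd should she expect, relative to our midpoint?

Predicting one from the other assumes that concentration only fills a site. If it does something else too, the fitted constant absorbs that effect. Peptide-bearing MRI contrast agents can grow more potent when concentrated, probably by clustering, so a convincing straight line overstates their dilute potency.

Here, rates may keep rising after the site fills, possibly because a second, weakly bound nucleotide accelerates chemistry. Your midpoint could then be roughly four to thirteen times the net Kd despite fast release, although the evidence covers just one polymerase and mismatch.

She should therefore allow for much tighter binding and start far below your midpoint. Add stopped-flow measurements with both primers, since the dideoxy end may itself alter binding, and fit them together with your quench data before quoting an affinity.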